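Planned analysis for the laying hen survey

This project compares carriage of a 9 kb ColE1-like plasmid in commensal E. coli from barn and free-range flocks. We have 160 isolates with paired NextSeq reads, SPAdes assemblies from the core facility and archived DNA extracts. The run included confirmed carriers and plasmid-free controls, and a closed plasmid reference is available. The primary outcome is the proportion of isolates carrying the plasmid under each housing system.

The customary analysis searches each assembly and counts missing hits as noncarriers, but standard SPAdes can eliminate a whole plasmid that is well represented in the reads. Contigs and final graph nodes share one simplification process, so both can be blank, even at high depth. Losses may run to a few percent of plasmids overall, but the evidence is narrow and ours could fare very differently. All apparent negatives will therefore be decided from their reads.

First, trimmed reads will be aligned to a reference containing both the plasmid and the isolate's contigs, allowing sequence common to both to be recognized as ambiguous.

Second, two quantities will be computed.

Breadth = covered plasmid bases / plasmid length.

Relative depth = median plasmid depth / median chromosomal depth.

This mapping procedure has no validated cutoffs, so we will derive them from the run's carriers and negative controls.

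Third, isolates with nearly complete breadth and carrier-like relative depth will be reclassified as positive. Signal restricted to mobile elements will not qualify. Very shallow signal will be held as uncertain, because contamination or a small carrying subpopulation could produce it.

Fourth, reads will be reassembled with plasmidSPAdes and searched again, particularly where mapping is positive. An empty result will not overturn mapping, as this program overlooks plasmids at chromosome-like coverage.

Fifth, uncertain isolates will be tested by PCR on the extract that was sequenced.

The housing comparison will use these revised calls. Adequately sequenced isolates lacking plasmid-specific coverage will be reported as "not detected in the reads", which leaves open loss in culture, extraction or library preparation. If any isolate cannot be checked, it will be listed as "not detected in the assembly", and its group's prevalence will be stated as a lower bound.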